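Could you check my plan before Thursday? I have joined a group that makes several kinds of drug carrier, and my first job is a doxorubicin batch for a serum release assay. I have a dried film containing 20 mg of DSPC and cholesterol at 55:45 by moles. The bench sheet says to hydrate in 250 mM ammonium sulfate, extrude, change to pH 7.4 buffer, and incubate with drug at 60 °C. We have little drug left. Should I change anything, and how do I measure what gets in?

Your membrane is made of DSPC, a saturated phospholipid with a phase transition near 55 °C, and that makes the bench sheet appropriate. Such rigid bilayers admit doxorubicin slowly when cool and hold an ammonium sulfate gradient well enough to load when hot.

The same recipe causes trouble with niosomes of Span 60, cholesterol and Solutol. They let drug through without warming and seem to lose their gradient when heated, so they do better at room temperature, with pH 9 Tris outside. Your film contains neither surfactant, so go ahead as written.

1. Hydrate the film in 2 mL of 250 mM ammonium sulfate at 65 °C, mixing until it has fully dispersed.
2. Pass it through a 100 nm membrane about eleven times, with the extruder also at 65 °C. Cool the suspension and check its size.
3. Shortly before loading, run it through a desalting column equilibrated with HEPES-buffered saline at pH 7.4. Take care here, because ammonium left outside weakens the gradient.
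4. Measure the recovered lipid, then add 1 mg of doxorubicin, dissolved in saline, for every 10 mg of total lipid.
5. Hold the mixture at 60 °C for 30 to 60 minutes, protected from light, and let it cool.
6. Set aside a measured sample. Put an equal volume through a fresh column and collect the whole liposome peak.
7. Dissolve both samples in acidified isopropanol, make them up to equal volumes, and read them near 480 nm against standards in that solvent. Divide the drug in the liposome peak by the drug in the unseparated sample and multiply by 100.
8. Remove free drug from the rest of the batch and refrigerate it.

Most of the drug should be entrapped. If it is not, check the buffer exchange and the actual temperature inside the tube first.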